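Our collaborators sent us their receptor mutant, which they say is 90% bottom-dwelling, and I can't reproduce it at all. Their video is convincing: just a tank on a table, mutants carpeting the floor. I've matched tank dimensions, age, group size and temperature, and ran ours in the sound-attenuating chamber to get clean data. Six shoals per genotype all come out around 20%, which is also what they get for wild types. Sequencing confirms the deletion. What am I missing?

My best bet is the chamber. Their fish on a table are exposed to the whole room, while yours are sheltered. If the mutation exaggerates the response to exposure, you may have removed what sends them down, leaving everyone at the wild-type baseline. Wild types can behave alike in both settings, so matching their 20% doesn't show that the setups are equivalent.

Put the same tank uncovered on an open table, with a wide view of the room, and compare it with the chamber on the same days at the same water depth. Use naive shoals if possible and balance the order. Your six per genotype in each setting is ample for a difference that large. The outcome will help separate these possibilities:

1. The phenotype needs exposure. If it appears only on the table, keep both settings and test the genotype by setting interaction. The open view alone may be enough. If it fades when the room is empty and quiet, try a looming shadow and a solenoid tap separately, recording five minutes before and ten after. Look at recovery too, since mutants may dive normally but stay down longer.
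2. The lighting or background differs. These change along with shelter, so either could explain a table-only result. To check, match their brightness at the water surface, lamp position, and floor and wall colours, though pale chamber walls may not substitute for an open room.
3. You are scoring a different period or handling differently. If neither setting works, ask exactly how they transfer fish and when that video began. Record from release, because long acclimation or repeated testing can erase a novelty response.
4. Genetic background or rearing modifies the effect. If matching the procedure fails, compare outcrossing, housing and parental genotypes, including whether their mutants came from homozygous mothers. The fallback is to exchange adults, so that each lab tests fish raised by the other.

Before running anything, ask for an uncut recording and a phone video of the whole room during a session, including where the experimenter stands. If exposure is the explanation, both labs' results are right, and you have a more informative phenotype than constant bottom-dwelling.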